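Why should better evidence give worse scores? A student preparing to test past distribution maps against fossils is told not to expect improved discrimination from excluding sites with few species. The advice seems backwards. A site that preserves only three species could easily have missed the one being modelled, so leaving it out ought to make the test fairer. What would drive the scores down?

The probable cause is where rich sites lie. If they fall disproportionately in areas predicted suitable, whether or not they contain the species, then excluding poor sites preferentially removes correctly predicted absences and missed presences. Rich assemblages may also combine more time or habitats than one grid cell and time slice represent.

The effect itself is established for hartebeest hindcasts tested on Holocene African faunas. Specificity, AUC and the true skill statistic decline, whereas sensitivity, precision, F2 and Sørensen tend to increase. Models trained on different datasets keep their relative differences.

In other systems, regard a decline as possible. To anticipate it, take the sites lacking the species and compare the shares of rich and poor ones predicted suitable. A higher share among rich sites means specificity should fall.

Under either explanation, filtering serves as a test of robustness. Hold predictions constant, score the complete collection, and remove the poorest sites in stages up to a minimum of about five to ten species. Present scores and prevalence for every stage, including the first, and rest your conclusions on the comparisons that survive.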